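When a mixture gives a signal, which ingredient is giving it? Preparations of virus-like particles also contain membrane vesicles shed by the producing cells. Attach dye to the mixture's surface amines, and those vesicles can capture almost all of it. Crediting any such sum to the intended ingredient exaggerates that ingredient's share.

**Exercise**

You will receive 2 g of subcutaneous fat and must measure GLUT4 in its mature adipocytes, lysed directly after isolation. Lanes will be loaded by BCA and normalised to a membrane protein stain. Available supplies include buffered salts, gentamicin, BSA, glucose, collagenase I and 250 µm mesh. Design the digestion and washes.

**Solution**

Both BCA and the stain report a sum, which grows with any protein that accompanies the cells. Albumin would take up stain as the vesicles take up dye, while the protein-poor adipocytes received the credit. GLUT4 per unit protein would come out too low.

Digesting with BSA and rinsing afterwards is therefore a tempting wrong answer: three extra washes still leave enough to depress the result. Residual albumin can also bind antibodies at 60–65 kDa and be mistaken for GLUT4.

Leave the BSA on the shelf throughout. Shake minced tissue for 45–60 minutes at 37°C in buffered salts with 5 mM glucose, 50 µg/mL gentamicin and 0.05% collagenase I. Filter, then wash the floating cells three times without albumin. Count them before lysis, since the evidence that omitting BSA preserves yield is limited.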